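A genome analyst who sees extra sequencing reads over a gene's exons, but none over its introns, naturally assumes that the extra copies lack introns. Yet complete copies give that picture too, when their introns have changed so much that short reads no longer align to the reference.

A food microbiologist tracing Listeria likewise assumes that an isolate negative for a lineage's PCR marker belongs elsewhere. But members of the very same clone can lack that gene, probably because mobile DNA deletes it. Both people mistake a failure to recognise something for its absence.

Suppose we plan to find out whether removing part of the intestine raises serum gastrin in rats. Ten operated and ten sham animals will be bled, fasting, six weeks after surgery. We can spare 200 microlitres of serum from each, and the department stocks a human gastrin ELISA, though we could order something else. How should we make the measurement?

That kit would be judging one species by a template from another. Its antibody corresponds to the reference genome or the PCR assay, and rat gastrin to the variant that slips past. We might then declare surgery to have no effect. For rats this is only a suspicion, and we can't settle it by more sequencing, as those two could. We need a sample whose answer we know.

In mice, at least one published human ELISA can miss established hypergastrinaemia, whether through poor recognition, weak sensitivity or serum background. So before accepting a null from any candidate kit, add a biological control to your spikes and dilutions. Take about four rats on sustained, strong proton pump inhibition, verify their acid suppression, and compare their sera with four matched normals. A suitable assay should show the expected rise. If it doesn't, use a radioimmunoassay validated in your species.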